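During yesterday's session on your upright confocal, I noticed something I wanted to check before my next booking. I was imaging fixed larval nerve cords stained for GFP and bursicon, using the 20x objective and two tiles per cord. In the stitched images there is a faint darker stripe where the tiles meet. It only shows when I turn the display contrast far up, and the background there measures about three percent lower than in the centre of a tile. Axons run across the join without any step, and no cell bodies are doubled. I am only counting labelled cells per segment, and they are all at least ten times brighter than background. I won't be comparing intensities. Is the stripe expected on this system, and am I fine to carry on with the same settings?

Yes, carry on with the same settings. A faint seam is expected in tiled confocal images because illumination and light collection fall off slightly towards the edge of the field. A three percent dip cannot hide cells ten times brighter than background, and continuous axons with no doubled cell bodies show that the stitching is sound.

Your counts need no correction. If the stripe ever shows in a figure, shading correction before stitching should remove it.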